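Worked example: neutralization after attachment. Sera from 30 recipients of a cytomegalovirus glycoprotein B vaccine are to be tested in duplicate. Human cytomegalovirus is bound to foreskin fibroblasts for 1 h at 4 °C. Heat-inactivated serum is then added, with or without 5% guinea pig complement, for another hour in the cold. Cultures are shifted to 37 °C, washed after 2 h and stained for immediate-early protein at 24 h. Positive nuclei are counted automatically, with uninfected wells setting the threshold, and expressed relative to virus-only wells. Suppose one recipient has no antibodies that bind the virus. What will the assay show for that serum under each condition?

The obvious expectation is infection at about 100% of the virus-only value, both with and without complement. With no antibody bound, attached virions enter normally on warming, and there are no immune complexes to start the classical complement pathway.

That would change if guinea pig complement inactivated the virus or damaged the fibroblasts on its own, since either could lower the count and resemble enhanced neutralization. However, 5% is an ordinary working concentration that fibroblasts tolerate, and complement at this level has little effect on cytomegalovirus without antibody. The antibody-independent alternative pathway works poorly at a twentyfold dilution, and the recipient's own complement has been heat-inactivated. A complement-only well is the routine check for an unusual batch, but nothing here suggests one.

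The first expectation therefore holds. This serum should give roughly as many positive nuclei as the virus-only wells under both conditions, with duplicates scattering a little above or below 100%. It is scored as non-neutralizing, with no complement enhancement.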